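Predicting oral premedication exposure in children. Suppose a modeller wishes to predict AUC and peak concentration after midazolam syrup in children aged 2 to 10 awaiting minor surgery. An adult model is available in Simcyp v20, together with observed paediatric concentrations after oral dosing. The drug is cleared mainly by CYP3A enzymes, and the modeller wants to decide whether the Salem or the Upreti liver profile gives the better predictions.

The usual first attempt is to run each liver profile with its defaults and keep the closer fit. This cannot isolate the liver. In Simcyp v20, Salem is paired with a maturing intestinal CYP3A4 curve, while Upreti is paired with a gut that stays at the adult level. Midazolam is substantially metabolised in the gut wall, so both changes affect its oral exposure.

The consequences can be large. For oral tacrolimus in children with kidney transplants, default Upreti overpredicts AUC about twofold. Using Upreti in the gut as well removes most of that bias, while leaving peaks high and troughs somewhat low. This benefit is known for kidney recipients of about 3 to 18 years who are not CYP3A5 high metabolisers, and it is not established for midazolam or for younger children. Results also differ between labs. Here, therefore, the adjustment is a candidate to be checked against the modeller's own data, as follows.

1. Record the liver and gut curves in use, treating them as separate inputs.
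2. Fix the liver at Upreti and simulate the observed ages and doses with a flat gut.
3. Copy the liver CYP3A4 ontogeny parameters into the gut and repeat, with all else unchanged. The Upreti curve exceeds adult levels in early childhood, so predicted exposure will fall at those ages.
4. Compare both runs with observed AUC, peak and late concentrations across age. An improvement in AUC can conceal errors elsewhere in the profile.
5. Enter one chosen gut curve under both Salem and Upreti, and only then compare the liver profiles.

The last step matters most for the question asked, because it makes the liver the only thing that changes. The gut setting would matter little after an intravenous dose. For the syrup, select the gut curve deliberately and hold it fixed throughout the liver comparison.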